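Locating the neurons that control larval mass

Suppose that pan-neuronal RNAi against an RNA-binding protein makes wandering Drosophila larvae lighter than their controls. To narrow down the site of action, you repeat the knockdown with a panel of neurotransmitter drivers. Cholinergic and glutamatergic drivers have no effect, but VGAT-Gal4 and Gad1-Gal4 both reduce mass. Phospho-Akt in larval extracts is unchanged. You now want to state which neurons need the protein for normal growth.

Test the insulin-producing cells (IPCs), and subtract them from the VGAT-Gal4 pattern, before crediting GABAergic neurons. In larvae, the common VGAT-Gal4 and Gad1-Gal4 lines label different populations, each only partly GABA-positive. Of the two, only VGAT-Gal4 includes the growth-regulating IPCs, so the drivers could reduce mass through separate cells. Normal phospho-Akt leaves this open, because IPCs appear able to affect size independently of insulin-like peptides.

1. Stain reporter crosses for Ilp2 and GABA, including the age when growth first diverges.
2. Drive the RNAi with Ilp2-Gal4, weighing each sex separately.
3. Add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown and its controls. Full rescue implicates IPCs, partial rescue suggests several sites, and none points elsewhere.
4. Confirm reporter loss in IPCs. Subtraction is unproven with this driver, and incomplete protection mimics a second site.
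5. If Ilp2-Gal4 and Gad1-Gal4 each act partially, test whether together they approach the pan-neuronal effect.

Write "required in Gad1-Gal4-expressing cells" until an intersection validated by GABA staining identifies the GABA-positive subset as responsible.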